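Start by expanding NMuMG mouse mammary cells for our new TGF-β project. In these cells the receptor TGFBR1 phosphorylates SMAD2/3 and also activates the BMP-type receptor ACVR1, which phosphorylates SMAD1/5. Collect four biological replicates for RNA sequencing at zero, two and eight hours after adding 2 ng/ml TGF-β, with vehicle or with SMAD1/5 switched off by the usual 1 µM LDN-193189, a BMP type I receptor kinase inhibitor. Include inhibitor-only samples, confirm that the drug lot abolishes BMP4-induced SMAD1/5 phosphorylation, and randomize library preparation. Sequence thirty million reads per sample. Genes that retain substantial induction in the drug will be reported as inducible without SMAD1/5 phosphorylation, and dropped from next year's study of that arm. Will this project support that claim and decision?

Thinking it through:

A gene that stays induced in LDN-193189 is independent of SMAD1/5 phosphorylation only if that phosphorylation is really gone in those samples. The evidence offered is that the drug blocks BMP4, the kind of signal for which the usual dose was established. BMP4 acts largely through BMPR1A, activated by its type II partners. Here the signal runs from TGFBR1 to ACVR1, in a different receptor complex. LDN-193189 does inhibit ACVR1 potently, but the output remaining depends on how strongly the kinase is driven and how much spare capacity there is. Any direct phosphorylation of SMAD1/5 by TGFBR1 would also largely escape. So the BMP4 test shows that the lot is active without showing that this route is shut.

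Would a small leak matter? Transcriptional responses can saturate, so a sensitive target might keep much of its induction on a fraction of the normal signal. It would then be labelled independent and dropped, although it belongs in next year's study. Replication would only reproduce that error. The phosphorylation is also transient, peaking within about an hour, so a clean blot at two or eight hours could miss a pulse that had already launched transcription.

The opposite worry is that 1 µM partly inhibits TGFBR1 or other kinases. That would mainly weaken induction, keeping extra genes in the study, so it hardly threatens this particular claim. Loss of basal BMP signalling could shift baselines, but the inhibitor-only samples cover that. Four replicates, randomized libraries and thirty million reads are ample for substantial induction.

As written, I do not think the project supports the claim or the exclusions. Incomplete blockade is a real possibility, though I cannot say it will occur. Before sequencing, blot phospho-SMAD1/5 after 2 ng/ml TGF-β with and without the drug, from thirty minutes through eight hours, against inhibitor-only cells. If any induced signal remains, deplete SMAD1/5 and confirm that genes still respond before removing them from the list.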